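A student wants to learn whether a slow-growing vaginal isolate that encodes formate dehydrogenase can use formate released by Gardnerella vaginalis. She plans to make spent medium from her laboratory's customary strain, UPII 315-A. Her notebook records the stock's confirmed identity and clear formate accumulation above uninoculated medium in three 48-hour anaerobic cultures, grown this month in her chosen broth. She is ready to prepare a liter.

Question 1. What would be wrong with a quick verdict that she must find a better donor?

It would delay a sound experiment to address a defect her strain does not have. A customary strain is a poor representative when the pathway being measured has failed in it. That applies to the G. vaginalis type strain, ATCC 14018, whose pyruvate formate-lyase gene contains a premature stop and whose cultures lack detectable formate secretion. It could conceal feeding by a formate-consuming vaginal anaerobe. Her strain is UPII 315-A, which secretes formate as other Gardnerella do, and her notebook confirms this for her own stock and broth. She should proceed.

Question 2. How should she test for consumption?

She should grow the liter anaerobically for about 48 hours, pellet the cells, and filter-sterilize the supernatant. After recording its starting formate and pH, she should divide it into replicate tubes, adding the recipient to half and sterile inoculation medium to the rest. Both sets need the same anaerobic incubation, lasting about five days for this slow grower. She then measures formate and pH again. Net consumption equals formate in the mock tubes minus formate in the inoculated tubes. The mock accounts for changes that occur without the recipient. Formate dehydrogenase makes her isolate a sensible candidate, but only the measurement demonstrates use.

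Question 3. If formate disappears, what may she conclude?

She may conclude that this recipient consumes formate made by this donor in culture. To claim a growth benefit, she must separately grow the recipient with and without 20 mM formate, at matched pH, and compare viable counts. Knowledge of this exchange rests on few isolates in rich media, so general statements about yield would require more strains. She should not apply her concentrations to the host, where formate is rarely detectable in vaginal lavage.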